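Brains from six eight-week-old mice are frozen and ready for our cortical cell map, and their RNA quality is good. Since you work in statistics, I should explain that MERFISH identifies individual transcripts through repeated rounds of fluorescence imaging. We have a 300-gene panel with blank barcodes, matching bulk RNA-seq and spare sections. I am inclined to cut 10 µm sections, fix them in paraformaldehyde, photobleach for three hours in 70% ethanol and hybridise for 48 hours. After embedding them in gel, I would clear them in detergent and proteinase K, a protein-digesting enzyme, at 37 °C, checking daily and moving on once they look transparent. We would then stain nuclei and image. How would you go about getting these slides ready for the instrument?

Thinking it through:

Good starting RNA and 10 µm sections suit this method, since probes penetrate that thickness readily. Paraformaldehyde holds transcripts in place by crosslinking the surrounding protein, so the first real opportunity for damage is the three hours of photobleaching. RNA is insoluble in 70% ethanol, however, and ribonucleases work poorly in it, so little should escape or degrade. The 48-hour hybridisation is also within the normal range.

Clearing removes the protein that has been holding the RNA, which would allow untethered transcripts to diffuse away. Standard MERFISH chemistry provides for this with anchor probes that bind poly(A) tails and become covalently incorporated into the gel. Proteinase K cuts neither nucleic acids nor polyacrylamide, and the paired strands are stable at 37 °C in the usual salt-containing clearing buffer. An extra day of digestion for some slides is therefore unlikely to cost much signal or create appreciable differences between mice.

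The opposite risk is stopping too early. Transparency shows that light scattering has fallen, but fluorescent material can remain in a clear section. In brain, the chief candidate is lipofuscin, which resists digestion and glows across several channels. It accumulates with age, though, and eight-week-old mouse cortex contains very little. Thin cortical sections also have little tough connective tissue, and bleaching will already have reduced their background. Visible transparency is a reasonable endpoint for this material.

Finally, probes stuck to proteins or lipids could reach the instrument and produce false spots. Clearing washes away most of those binding sites, and a stray spot must reproduce a valid pattern across imaging rounds to be counted as a gene. The blank barcodes will estimate how often misidentification happens, while the matching bulk RNA-seq will reveal any major distortion in relative abundance.

None of these risks looks large enough to justify changing the preparation, and it is very likely to give usable slides. Section, fix, bleach, hybridise, embed and clear as proposed, then stain the nuclei and image.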